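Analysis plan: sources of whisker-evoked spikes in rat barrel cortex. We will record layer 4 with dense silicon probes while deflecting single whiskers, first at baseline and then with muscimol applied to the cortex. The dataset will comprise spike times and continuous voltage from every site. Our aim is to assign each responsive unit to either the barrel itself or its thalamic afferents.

The natural first pass would call every strongly suppressed unit cortical. We will avoid this because afferents themselves may lose roughly 80% of their firing.

Instead, we will compute post-drug/baseline rate ratios wherever cortex is almost silent. Putative afferents must retain clearly more activity than their neighbors and show, in multichannel averages, a widespread second peak lasting over 1 ms. Loss of their remaining spikes upon silencing the whisker thalamus will confirm them.

These expectations come from mouse visual cortex, and reports elsewhere conflict, so we will measure suppression in confirmed rat afferents.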